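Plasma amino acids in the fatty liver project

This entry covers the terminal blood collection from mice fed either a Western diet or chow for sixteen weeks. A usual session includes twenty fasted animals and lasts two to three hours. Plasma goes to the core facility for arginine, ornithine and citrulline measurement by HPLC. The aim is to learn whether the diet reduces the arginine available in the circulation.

1. **Spin every EDTA tube as soon as it is filled.** Put the centrifuge at the collection station, and stagger the mice or assign a second operator. Saving tubes on ice for one run can, in about two hours, yield arginine under 20 µM and ornithine over 150 µM. This error far exceeds a likely diet effect. Arginase probably causes it, and you cannot rely on cold, EDTA, a clean draw or the low arginase content of mouse red cells to stop it.

2. **Take off the plasma and quick-freeze it at once.** Store it at −80°C. Log the interval from draw to freezing so that odd values can be traced.

3. **Have the core deproteinize promptly on thawing.** Separated plasma still carries arginase.

4. **Test any unavoidable delay beforehand.** The artifact rests on preliminary evidence, and its frequency and speed are unknown. Divide blood from several mice on each diet, separating one portion immediately and the other after your longest hold. Allow the delay only if the change is small beside the difference you seek.

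5. **Consider liver injury.** It raises plasma arginase, so identical waits may distort the Western diet group more. Alanine aminotransferase and arginase activity help flag this risk, although normal results do not prove preservation.

6. **Review each mouse before taking means.** Arginine should normally exceed ornithine. Very low arginine with high ornithine and a roughly unchanged sum points to conversion. Calculate arginine/(ornithine + citrulline) as well. Expect about 0.8 on chow and as low as about 0.5 with high-fat feeding, whereas conversion in the tube can take it below 0.1.

7. **Do not report held samples as circulating levels without validation against promptly processed ones.** Tubes change unevenly, which rules out a fixed correction. Collect again if the answer matters.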